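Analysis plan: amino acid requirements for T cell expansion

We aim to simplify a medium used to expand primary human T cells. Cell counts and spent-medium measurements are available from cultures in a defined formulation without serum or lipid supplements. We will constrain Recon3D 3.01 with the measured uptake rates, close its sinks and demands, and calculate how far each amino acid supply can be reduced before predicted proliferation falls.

We will first add the cytosolic reaction palmitoyl-CoA + oleoyl-CoA + stearoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA, together with reversible one-to-one conversions of Rtotal-CoA to Rtotal2-CoA and Rtotal3-CoA. Otherwise these phospholipid precursors have no synthesis route, and every formulation would appear unable to sustain proliferation. The default triglyceride source masks the defect with carbon our cultures never received, so it will stay off.

Equal donor shares are provisional. Before reducing any amino acid, we will require producible donors (avoiding the linoleoyl isomer), positive growth, and no ATP or carbon output without uptake.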